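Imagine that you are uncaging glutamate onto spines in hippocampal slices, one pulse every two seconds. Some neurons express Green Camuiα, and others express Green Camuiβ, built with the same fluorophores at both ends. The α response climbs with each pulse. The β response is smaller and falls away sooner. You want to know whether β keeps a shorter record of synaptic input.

Remember that CaMKII keeps that record by phosphorylating its neighbours. In lysate, this tagging design leaves α assembled but yields many smaller β species. Fewer neighbours should mean faster decay and less buildup, although that consequence in neurons is inferred. Rescaling your traces cannot fix it.

So first run each sensor through a size-exclusion column, follow its fluorescence, and compare it with a singly tagged version. If you find extra late peaks, exclude cleavage, redesign the tagging, and repeat the sizing and imaging. Only with intact holoenzymes can you credit the difference to the isoform.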